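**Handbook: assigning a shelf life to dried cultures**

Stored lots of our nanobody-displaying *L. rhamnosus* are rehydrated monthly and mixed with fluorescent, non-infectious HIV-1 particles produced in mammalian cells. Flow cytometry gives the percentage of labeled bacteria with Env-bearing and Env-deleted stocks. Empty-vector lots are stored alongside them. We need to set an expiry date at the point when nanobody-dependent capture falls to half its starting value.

1. Do not date lots by subtracting Env-deleted readings. These particles can adhere more than Env-bearing ones, so good lots may appear to expire early.
2. Bind all samples in PBS, 2% BSA and 50 mM methyl-α-D-mannopyranoside. Unlike albumin, the sugar probably keeps producer-cell glycoproteins off bacterial lectins.
3. Include sugar-free tubes initially, because supporting evidence is sparse. Sugar should lower Env-deleted labeling about fivefold without reducing capture.
4. Determine expiry from display minus empty-vector labeling with Env-bearing particles, since natural adhesion persists. Use the same buffer from baseline onward.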